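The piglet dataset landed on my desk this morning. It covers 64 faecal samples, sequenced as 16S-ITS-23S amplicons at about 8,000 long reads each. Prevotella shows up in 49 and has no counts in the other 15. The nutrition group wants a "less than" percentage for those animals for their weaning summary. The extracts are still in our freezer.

All fifteen zeros come from one long-amplicon workflow whose recovery of these strains is unmeasured. Such workflows can lose a genus forming a tenth of the community, so neither 8,000 reads nor 49 positive piglets gives me a bound. Experience elsewhere is mixed, so I need to test ours.

I'll run Prevotella and total bacterial qPCR on the extracts, using different primers, positive controls and extraction blanks. Clear signal above the blanks overturns a zero. Negatives get the validated qPCR limit relative to total 16S copies. Meanwhile, I'll supply no percentage.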